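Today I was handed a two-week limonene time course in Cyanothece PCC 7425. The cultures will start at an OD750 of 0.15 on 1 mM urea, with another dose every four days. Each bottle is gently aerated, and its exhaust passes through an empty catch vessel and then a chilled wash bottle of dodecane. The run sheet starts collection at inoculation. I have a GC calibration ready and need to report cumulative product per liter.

Seeing urea, a light inoculum and dodecane together makes me pause over the start time. When dodecane lies directly on a dilute urea culture of this strain, it can hold back growth enough to lower the final yield. In that arrangement I would give the cells about 72 hours before pouring it on.

But where is the solvent here? It sits in a separate bottle on the exhaust line, beyond a catch vessel, and the gas flows away from the cells. They never touch it. Postponing collection would protect nothing and would let any early limonene escape, so I will connect the traps at inoculation as written.

At each sampling I will record the concentration in the trap, the volume remaining and the volume withdrawn. Cumulative recovery is concentration times remaining solvent volume, plus the limonene taken out in earlier samples. Dividing by the culture volume gives the figure I need. I will keep the airflow equal across bottles, feed on schedule and follow OD750 as usual.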